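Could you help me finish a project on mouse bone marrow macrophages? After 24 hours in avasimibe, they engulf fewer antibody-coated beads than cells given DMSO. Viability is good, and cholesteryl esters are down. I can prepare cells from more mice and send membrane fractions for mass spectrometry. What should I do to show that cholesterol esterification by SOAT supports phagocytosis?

Most people would repeat the ester and viability measurements, then credit SOAT. That leaves a second target untested. In activated human CD4+ T cells, avasimibe also suppresses glucosylceramide synthase (GCS), shifting membrane ceramide up and hexosylceramide down about as much as the GCS inhibitor D-PDMP does. The evidence is limited, so test your macrophages directly. Step 3 matters most.

1. At your working dose and duration, measure cholesteryl esters, free cholesterol, and plasma membrane ceramide and hexosylceramide. Sphingomyelin and phosphatidylcholine are no substitutes. Routine hexosylceramide values also include galactosylceramide.

2. For each mouse, divide the treated hexosylceramide/ceramide ratio by the DMSO ratio, which cancels differences in membrane recovery. Values consistently below one suggest reduced GCS activity, even without a ceramide rise. Include D-PDMP as a benchmark.

3. Measure bead uptake in parallel with DMSO, avasimibe, the SOAT inhibitor pactimibe and the selective GCS inhibitor eliglustat. Use non-toxic doses, matching the SOAT inhibitors for ester depletion. If only eliglustat reproduces the defect, favour GCS. If only pactimibe does, with sphingolipids unchanged, favour SOAT. If both do, both pathways may contribute. D-PDMP cannot replace eliglustat because it has other effects, including lysosomal cholesterol accumulation in some cells.

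4. Assay GCS in vehicle, avasimibe and D-PDMP samples. Incubate 40 µg of lysate protein with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2 for 30 minutes at 37 °C. Extract the lipids, run thin-layer chromatography in chloroform/methanol/water (65:25:4), and quantify fluorescent glucosylceramide.

5. Confirm the responsible enzyme by knockout if you can.

If sphingolipids and GCS activity hold steady, this confound is unlikely. Until you know, write that avasimibe reduces phagocytosis and give GCS suppression as an alternative explanation.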